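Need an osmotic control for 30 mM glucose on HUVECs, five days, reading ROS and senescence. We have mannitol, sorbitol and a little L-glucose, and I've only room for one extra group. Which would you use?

I'd use mannitol. It's barely metabolized, stays largely outside the cells and is the control reviewers expect. Match the added glucose, so if your medium contains the usual 5.5 mM, add 24.5 mM mannitol, or 4.46 g/L. Dissolve it directly in medium and filter-sterilize, preparing the high-glucose medium the same way so neither is diluted.

Skip sorbitol, because it's an intermediate in the polyol pathway, one of the routes implicated in glucose damage. L-glucose is better if you specifically want to separate metabolism from nonenzymatic effects such as glycation, but five days of feeding takes about 220 mg per 50 mL. I'd save yours for confirming the key result.

Mannitol can scavenge hydroxyl radicals, so if that group's ROS falls clearly below the normal-glucose group's, do that confirmation before interpreting it. If mannitol raises ROS or senescence as much as glucose does, the effect is probably osmotic.

Change all media every 48 hours, and use the same early passage throughout, ideally 3 to 5. Seed so the cells are still subconfluent on day five, since confluence alone can give false positive senescence-associated β-galactosidase staining.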